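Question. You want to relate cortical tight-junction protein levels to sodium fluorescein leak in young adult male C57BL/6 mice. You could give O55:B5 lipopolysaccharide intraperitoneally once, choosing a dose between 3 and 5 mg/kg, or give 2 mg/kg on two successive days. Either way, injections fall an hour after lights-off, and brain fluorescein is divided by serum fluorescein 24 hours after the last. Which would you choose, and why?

Model answer. Sick mice may clear tracer more slowly, but dividing by serum fluorescein largely allows for that.

The first option relies on intensity alone to obtain an injury that must also be survivable. Such tuning fails if the ineffective range runs straight into the dangerous one. Here, 3 mg/kg may give too little leak to correlate with anything, while 5 mg/kg can kill, possibly removing the most affected mice. Either could hide a real relationship with the proteins.

I would choose 2 mg/kg on two consecutive evenings, one hour after lights-off. This can give consistent leak 24 hours after the second dose, with negligible mortality. Its advantage is an observation with no established mechanism, and reports from other laboratories are mixed. I would therefore run a small group first, under humane endpoints, and require both survival and uptake clearly above that of controls injected twice with vehicle.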